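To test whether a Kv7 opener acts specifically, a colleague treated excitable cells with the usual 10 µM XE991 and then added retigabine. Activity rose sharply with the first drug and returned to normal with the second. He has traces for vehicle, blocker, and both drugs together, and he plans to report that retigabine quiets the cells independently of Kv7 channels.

This conclusion requires nearly complete block, which a sharp response does not establish. The usual dose removes most Kv7.4 current, and retigabine brings little back. Channels containing Kv7.5 can keep around half their current, enough for retigabine to lift it past the original level.

He should first identify the dominant subunits by quantitative PCR and supporting immunostaining. The surviving fraction is roughly 1/(1 + concentration/IC50), taking about 60 µM for Kv7.5 and 1–5 µM for the others, although measured inhibition is better. If that fraction times retigabine's fold enhancement approaches or exceeds one, reversal through Kv7 is expected.

The deciding test is voltage clamp, with Kv7.4 as a reference. He should divide the current regained with retigabine by the current lost to XE991, where one means full rescue. In unclamped cells, rescue should bring repolarization and diminish with stronger block. An effect that outlasts confirmed, almost total block would support his claim.

Laboratories have not all seen the same behavior, so he should verify it in his preparation.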